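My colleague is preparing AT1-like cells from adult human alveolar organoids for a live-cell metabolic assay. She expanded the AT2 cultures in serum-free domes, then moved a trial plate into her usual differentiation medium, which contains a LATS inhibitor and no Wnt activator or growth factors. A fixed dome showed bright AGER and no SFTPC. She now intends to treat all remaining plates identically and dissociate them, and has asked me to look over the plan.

Bright staining does not show that cells can be recovered alive. This medium can leave adult organoids compact, vacuolated and hard to dissociate without injury, compromising her assay. She should instead add the LATS inhibitor to complete expansion medium for seven days, because AGER induction needs no withdrawal. She should expect AT2 cells alongside largely transitional AGER-positive cells, and allow up to thirty minutes in TrypLE, checking every four. As the survival benefit is unquantified, she should count live AGER-positive singlets per spare dome before scaling up.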